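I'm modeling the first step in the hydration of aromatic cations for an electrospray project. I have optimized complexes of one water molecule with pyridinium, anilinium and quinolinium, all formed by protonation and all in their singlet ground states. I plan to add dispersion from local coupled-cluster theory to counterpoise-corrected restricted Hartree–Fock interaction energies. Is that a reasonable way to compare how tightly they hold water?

The natural first choice is to use restricted Hartree–Fock (RHF) throughout, and for your ions that is correct.

The reference becomes a separate decision in this method, HFLD, when there are unpaired electrons. With a radical cation, you would normally take the Hartree–Fock interaction from an unrestricted calculation and reserve restricted orbitals for dispersion. Your ions are protonated, closed-shell singlets, and water is closed-shell too. There is no unpaired spin to polarize the other electrons, so you have no open-shell references to compare.

Go ahead with ΔE_int = E_RHF(complex) − E_RHF(cation) − E_RHF(water) + E_disp, evaluating both fragments in the basis of the complex. For accurate values, choose TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, without extrapolating the PNO space. Confirm that the virtual orbitals localize, particularly for quinolinium, since diffuse functions can cause trouble in delocalized systems.

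Finally, run DLPNO-CCSD(T) on pyridinium–water as a routine check that the correlation terms HFLD leaves out roughly cancel.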